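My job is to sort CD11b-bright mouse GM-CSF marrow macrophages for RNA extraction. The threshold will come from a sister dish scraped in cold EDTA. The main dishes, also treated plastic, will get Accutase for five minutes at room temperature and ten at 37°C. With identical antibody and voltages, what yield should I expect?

I am selecting on an exposed molecule after a digestion. Reagents that loosen a specimen often strip parts of it as well. Detergent used to admit antibodies into older Toxoplasma cysts, for instance, can remove a protein from their edge, making it seem to have moved.

My digested cells will look dimmer than those that set the threshold. I expect a smaller bright fraction, with wanted cells going to waste.

Warm Accutase partly reduces CD11b staining, probably by cleaving it, but ten minutes at room temperature keeps it comparable to EDTA. I will use that timed bench digestion, gently scrape whatever stays down, and pool everything cold. Before sorting, I will compare live-cell intensity and subset proportions with the sister dish.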